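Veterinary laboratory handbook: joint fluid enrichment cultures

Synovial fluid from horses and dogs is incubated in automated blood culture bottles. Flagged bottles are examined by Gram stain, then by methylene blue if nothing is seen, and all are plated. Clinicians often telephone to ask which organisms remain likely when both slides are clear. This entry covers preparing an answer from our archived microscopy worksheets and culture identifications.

1. Retrieve at least a year of original readings, excluding control bottles. Corrected reports can credit the Gram stain with organisms found only afterwards.
2. Sort every organism group into first-stain detections (G), second-stain detections (W) and those undetected by either (M). This separation matters most, because an uncommon organism that often escapes can outnumber a common one that seldom does.
3. Compute W/(W+M) and M/(G+W+M) for each group. These show, respectively, how often the second slide rescues it and how often it evades both.
4. Answer clinicians using each group's M divided by total M, and say how often such bottles grow at all. The general isolate list mainly reflects organisms that were easy to see.
5. Confirm that rescued, missed and no-growth bottles sum to all initially Gram-smear-negative bottles, since lost records distort the shares. Combine years when counts are small.
6. Watch subcultures for yeasts, but quote only local proportions. Yeasts can form about half of Gram and Wayson misses in adult human blood, but that evidence is limited and may not apply to animals, joint fluid or this stain.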